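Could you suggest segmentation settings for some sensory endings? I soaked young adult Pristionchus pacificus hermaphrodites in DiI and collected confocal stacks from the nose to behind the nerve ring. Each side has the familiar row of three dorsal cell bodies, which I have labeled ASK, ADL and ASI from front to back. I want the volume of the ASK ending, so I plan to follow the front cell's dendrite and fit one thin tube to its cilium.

Your front cell is most likely ADF, so allow for two cilia on a bulbous base. One tube would miss much of its volume. ASK, ADL, ASI is the *C. elegans* order. In *P. pacificus*, the putative ADF fills and ASI does not, giving a similar row that reads ADF, ASK, ADL.

Confirm this before segmenting.

1. Trace the rear cell's axon. Only ADL bypasses the amphid commissure, enters the nerve ring laterally and branches dorsally and ventrally.
2. Add DiO to a few animals. It should fill that rear cell and the more ventral ASJ.
3. Count forward from ADL to ASK, then ADF.

If you want ASK, follow the middle cell, whose single cilium suits your tube. If you want the front cell, outline a large, irregular compartment roughly 14 µm behind the nose tip, plus two cilia running forward into the channel. Calibrate that distance on pilot stacks, and remember that bundled cilia can look single. Report this cell as putative ADF, since the name rests largely on its ending's shape.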